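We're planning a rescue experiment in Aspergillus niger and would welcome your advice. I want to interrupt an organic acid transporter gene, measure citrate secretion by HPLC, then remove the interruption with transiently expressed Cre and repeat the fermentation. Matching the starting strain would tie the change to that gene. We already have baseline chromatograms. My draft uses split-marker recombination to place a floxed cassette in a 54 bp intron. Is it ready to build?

Move the insertion first. Short fungal introns can tolerate residual loxP poorly, even when donor, branch point and acceptor are untouched, so successful excision could look like failed rescue. Target a point about 7 bp upstream of the verified start codon, sacrificing no native sequence. Keep the scar minimal and free of added start codons. Both placements can disable the gene, but this one is likelier to give nearly full recovery. Since data are scarce and labs disagree, confirm that by following citrate over time in several genotyped excisants alongside the starting and interrupted strains.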